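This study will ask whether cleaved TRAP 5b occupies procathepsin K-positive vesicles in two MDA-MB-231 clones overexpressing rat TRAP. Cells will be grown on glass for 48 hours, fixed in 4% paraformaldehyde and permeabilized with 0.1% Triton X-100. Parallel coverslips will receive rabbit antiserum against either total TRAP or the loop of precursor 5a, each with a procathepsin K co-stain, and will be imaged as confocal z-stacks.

Isoform assignment will depend on a mock-transfected control. Mock cells of this line contain a little 5a and no 5b detectable by blot, yet the total antiserum stains vesicles in them that the loop antiserum misses. A difference between the stains is therefore insufficient evidence of 5b.

We will confirm by reducing blot that our mock cells contain precursor without detectable cleaved TRAP, then stain them beside both clones with each antiserum at matched settings. Odanacatib treatment will not substitute, since cleaved TRAP persists in overexpressing cells after 24 hours at 100 nM.

For each cell, we will sum the stack and calculate the cytoplasmic coefficient of variation as 100 × standard deviation / mean pixel intensity. Higher values indicate more punctate staining. We will also calculate three-dimensional Pearson correlation with procathepsin K. Higher values for total TRAP than for the loop will indicate a mismatch.

A provisional 5b assignment will require an adequately bright control and a mismatch confined to cells with cleavage. Otherwise, we will report total-TRAP-positive vesicles of unassigned isoform, regardless of how much 5b the clones contain.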